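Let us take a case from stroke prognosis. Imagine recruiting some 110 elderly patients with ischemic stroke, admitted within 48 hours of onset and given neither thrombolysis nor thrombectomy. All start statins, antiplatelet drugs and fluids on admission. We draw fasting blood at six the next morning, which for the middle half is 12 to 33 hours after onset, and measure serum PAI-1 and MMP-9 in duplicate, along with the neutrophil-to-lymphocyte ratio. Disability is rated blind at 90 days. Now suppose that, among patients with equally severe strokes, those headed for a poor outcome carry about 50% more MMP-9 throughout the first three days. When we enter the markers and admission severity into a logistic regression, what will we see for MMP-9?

We should see a positive coefficient for MMP-9, with an odds ratio above one that survives adjustment for admission severity and will probably be statistically significant.

The difference exists among patients with equally severe strokes, so the severity term cannot absorb it. We might wonder about drawing blood at different times after onset, since MMP-9 changes as an infarct evolves. However, the 50% excess holds throughout the first three days, which covers our samples, so the timing mainly adds scatter. Treatment is common to both outcome groups, and nobody receives a reperfusion therapy that might disturb the levels.

As for size, a 50% excess is about 0.4 on the natural log scale. If we assume a spread between patients of roughly 0.6, and reasonably balanced outcomes, 110 patients put that difference about three standard errors from zero. Some overlap with the neutrophil-to-lymphocyte ratio may trim the estimate, but we expect higher MMP-9 to predict greater disability at 90 days, at very roughly twice the odds per standard deviation.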